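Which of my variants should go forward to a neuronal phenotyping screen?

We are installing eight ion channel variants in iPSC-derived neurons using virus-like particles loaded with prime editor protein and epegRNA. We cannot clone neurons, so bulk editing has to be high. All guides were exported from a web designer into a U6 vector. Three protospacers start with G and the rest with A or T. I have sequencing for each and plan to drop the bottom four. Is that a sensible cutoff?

Read your plasmid sequences before dropping anything. Many designers put an extra G ahead of any spacer that lacks one, so five of your guides may have 21-nucleotide spacers. With particle delivery, that can lower editing about three- to fivefold at some sites, enough to reorder your list.

The neurons get one small dose of editor that is never replenished. The epegRNA binds Cas9 less tightly than an ordinary guide and is often in short supply. An overhanging G probably worsens loading and may slow target opening and nicking.

I would redo the ranking this way.

1. For each site, take the 20 bases directly upstream of the PAM. Leave the three that start with G alone.
2. For the others, clone the native 20-mer, even if it starts with T. Ideally, also clone G followed by positions 2–20. Confirm that neither the overhang nor the vector supplies another G.
3. Include nearby silent changes where possible to evade mismatch repair. If you package with MS2 coat protein, use one MS2 hairpin in scaffold stem-loop 2, since more can hurt.
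4. Produce and concentrate old and new versions together. Treat replicate wells across matched particle doses, and sequence about three days later.
5. Divide correctly edited reads without indels by all aligned reads. Rank the sites by their best spacer at a dose below saturation.

For a site that stays weak, transfect recipient cells with guide plasmid or editor plasmid a day ahead of the particles. If only the guide rescues editing, guide supply is limiting. You can measure loading by RT-qPCR with primers spanning the spacer and 3′ extension, divided by particle number from a capsid ELISA.

This advice rests on a few targets in cultured cells. Neither short design always wins, and starting bases may differ in transcription, so let your own comparison set the shortlist.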